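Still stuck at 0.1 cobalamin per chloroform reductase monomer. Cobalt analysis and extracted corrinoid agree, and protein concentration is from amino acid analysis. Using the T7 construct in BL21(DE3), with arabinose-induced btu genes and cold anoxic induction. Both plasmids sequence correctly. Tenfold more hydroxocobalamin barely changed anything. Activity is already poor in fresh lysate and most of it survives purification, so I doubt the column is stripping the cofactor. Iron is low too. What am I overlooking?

Probably the expression system itself. T7 in BL21(DE3) with arabinose-driven btu can give little active enzyme. Among stock strains, try DH5α with the gene recloned under trc and btuCEDFB on high-copy pRSFDuet, inducing anoxically with 1 mM IPTG overnight at 15 °C. That helper can improve loading even without T7 polymerase, possibly through background transcription, so check it against the empty vector.

Low iron also implicates assembly of the two [4Fe-4S] clusters, though it can follow from poor cobalamin loading. BL21(DE3) is a weak host here, with defects in both the Suf pathway and the anaerobic regulator FNR. If you can get an iscR deletion or Suf-restored derivative, try both existing plasmids there first, checking resistance markers. Add about 0.1 mM ferrous ammonium sulfate and 0.5 mM cysteine at the anoxic shift, and use only 25 to 50 µM IPTG with T7 so that assembly can keep up.

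Sequencing cannot reveal poor btu expression. Glucose represses the arabinose promoter, so use glycerol and add 0.2% arabinose early, while the cells are still warm and aerated. Confirm that the plasmid includes btuB, because the host copy is defective.

Compare old and new hosts at your usual and reduced IPTG in small cultures, measuring lysate activity per amount of cells, then metals on the best. Iron and cobalt can rise together whichever was limiting, whereas iron recovering alone points to B12 delivery. If neither improves, try trigger factor coexpression or anoxic reconstitution with DTT, iron and sulfide in the presence of hydroxocobalamin.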